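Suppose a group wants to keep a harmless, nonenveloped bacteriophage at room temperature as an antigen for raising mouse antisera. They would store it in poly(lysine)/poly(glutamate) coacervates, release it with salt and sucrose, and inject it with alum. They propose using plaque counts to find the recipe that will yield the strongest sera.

Compare antibody responses to unheated preparations first.

1. Why are plaques insufficient? Porcine parvovirus handled this way raises less IgG than free virus despite remaining infectious. That is a reason to check the phage.

2. What should be compared? Measure IgG by ELISA after giving coacervate-derived phage, free phage in buffer, or free phage in release solution, matching antigen and alum.

3. Why include the last group? It reveals whether salt and sucrose alone weaken the response, before anyone redesigns the polypeptides. Keep it, and select the recipe by IgG.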